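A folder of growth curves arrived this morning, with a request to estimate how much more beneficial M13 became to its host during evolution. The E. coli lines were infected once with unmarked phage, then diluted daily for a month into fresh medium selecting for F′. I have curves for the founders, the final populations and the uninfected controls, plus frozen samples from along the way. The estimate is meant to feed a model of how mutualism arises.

The natural first move is to subtract the controls' growth gain from that of the infected lines and credit the phage with the difference. But that assumes the phage is still there. With dilution alone, imperfect inheritance can remove it from most lines, even with F′ selected and an early growth benefit. Those lines may still grow fast.

Before fitting anything, I will revive every endpoint, controls included, and spot 2 µl of filtrate on 0.7% agar seeded with susceptible ancestor. Negatives get PCR, since defective or integrated genomes could remain, and earlier samples will help date any losses. Lines without phage cannot show a current benefit of infection, so I will report them separately. Even a positive spot does not mean that all cells are infected. I will also put recovered phage into the ancestor, which it might harm.

If too few lines qualify, I will propose a rerun with about 1% fresh uninfected ancestor added to all lines at each transfer, plus regular spot tests. The model must then allow for the added horizontal transmission and gene flow.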